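Dear colleague,

A bright rim of antibody staining surrounds a cultured Toxoplasma cyst, until mild detergent is kept in every buffer. Then older cysts often lose it, and the membrane protein seems to have migrated inward. A brief detergent pulse preserves the rim, showing that the staining procedure removed it. Why older cysts are more sensitive remains unproven.

Any treatment that opens up a structure may also dislodge its less secure parts, so where we find them afterwards can misrepresent where they lived. That brings me to your plan.

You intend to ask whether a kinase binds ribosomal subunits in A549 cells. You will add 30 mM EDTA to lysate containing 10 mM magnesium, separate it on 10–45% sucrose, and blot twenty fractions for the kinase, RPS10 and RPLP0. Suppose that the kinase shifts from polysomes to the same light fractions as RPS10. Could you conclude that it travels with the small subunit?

Your EDTA is the detergent, and your reference protein is the rim. Stripping magnesium opens rRNA folds as well as splitting ribosomes, so proteins can fall away. Your kinase and marker might coincide simply because both are too light to sediment far, and you would claim a binding partner that lay several tubes lower.

For RPS10 this is the expected outcome. Although the evidence is from one human line, 30 mM EDTA appears to release virtually all of it into the top fractions. Some RPLP0 leaves the large subunit as well.

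Please run an untreated gradient alongside, and extract RNA from every fraction, including the loading zone. Place the subunits by 18S and 28S in each condition, and compare your kinase with those profiles. If it sits above them after EDTA, leave subunit binding an open question, because even a true ribosomal protein can end up there.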